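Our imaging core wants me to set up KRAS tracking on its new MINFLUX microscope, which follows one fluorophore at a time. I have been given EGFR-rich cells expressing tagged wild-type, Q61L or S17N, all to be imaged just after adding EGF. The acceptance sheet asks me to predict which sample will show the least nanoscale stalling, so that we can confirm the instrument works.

S17N holds tightly to SOS1, and EGF brings SOS1 to the membrane. Any slow partner can stall KRAS, whatever the microscope. Since SOS1 stalls roughly twice as much as BRAF, this inactive mutant could beat Q61L on a perfectly good instrument.

I will put serum-starved wild-type on the sheet as my low sample, then measure stalled time over tracked time for the variants and both partners. Reports are mixed, so I will check whether depleting SOS1 reduces S17N stalling here before accepting that explanation.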